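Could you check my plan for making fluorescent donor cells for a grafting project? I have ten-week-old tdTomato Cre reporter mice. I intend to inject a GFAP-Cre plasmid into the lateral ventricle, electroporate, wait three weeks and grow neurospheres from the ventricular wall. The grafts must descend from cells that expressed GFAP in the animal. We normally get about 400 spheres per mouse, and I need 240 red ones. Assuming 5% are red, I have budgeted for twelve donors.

Change the labeling route before ordering animals, because those twelve donors will probably yield no red spheres. Adult ventricular electroporation mostly reaches the ependymal layer and essentially misses the sphere-forming lineage. A GFAP promoter cannot act in cells that never received the plasmid, and waiting even eight weeks does not help.

1. Cross your reporter to GFAP-CreERT2 and give the adults tamoxifen. Deeper astrocytes will also recombine, but that fits your requirement for GFAP-expressing founders.
2. Pilot about three mice, fixing a minimum sphere diameter before you look at fluorescence.
3. Passage some red spheres to confirm self-renewal.
4. Calculate p as red full-sized spheres divided by all full-sized spheres. You need 240/(p × 400) donors, rounded up.

If you also pilot electroporation, confirm delivery in sections from parallel animals. Expect red clusters that stall at 5-10 cells and vanish on passaging, and exclude them from your graft count. With no positives among N spheres, p is below roughly 3/N at 95% confidence, ignoring differences between mice. That result calls for switching routes rather than adding donors.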